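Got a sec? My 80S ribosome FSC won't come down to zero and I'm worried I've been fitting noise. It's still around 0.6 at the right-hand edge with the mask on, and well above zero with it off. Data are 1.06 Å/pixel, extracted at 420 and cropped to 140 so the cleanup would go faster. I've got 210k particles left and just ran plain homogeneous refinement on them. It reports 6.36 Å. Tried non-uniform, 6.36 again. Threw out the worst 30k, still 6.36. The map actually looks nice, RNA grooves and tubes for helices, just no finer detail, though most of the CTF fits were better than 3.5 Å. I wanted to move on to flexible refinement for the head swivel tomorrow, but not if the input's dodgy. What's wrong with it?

Nothing's wrong with it. You've hit the Nyquist limit of your binned particles. Cropping from 420 to 140 gives 3.18 Å/pixel, so the best resolution you can report is twice that, exactly 6.36 Å. The FSC stays high because there's still strong signal in the last shell, and RNA grooves and tubular helices are just what you should see at that resolution.

Here's what I'd do before tomorrow:

1. Re-extract from the micrographs at 420 pixels, recentering with your refined alignments. Leave them uncropped for a limit of 2.12 Å, or crop to 320 if disk or memory is tight, which gives 1.39 Å/pixel and a limit of 2.78 Å. Use all 210k unless the 30k you dropped were clearly junk.

2. Run homogeneous or non-uniform refinement overnight, using your current map low-pass filtered to about 30 Å as the reference. With that many ribosomes and those CTF fits, around 3 Å is a reasonable hope, with the 40S head worse than the 60S.

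3. Check that the FSC now falls to about zero before the edge, that the corrected curve stays close to the tight-mask curve, and that bases and side chains appear in the 60S core. If you cropped and hit Nyquist again, go to full size. Only if the curve levels off above zero without the detail to match would I look for duplicate particles.

4. Once you're at about 3.5 Å or better, try global and per-particle CTF refinement and refine once more.

Then go ahead with the head swivel. For 3D Flex, give the data preparation job the new refinement and let it downsample to a training box of about 128 to 140. Training only needs coarse data, but the final reconstruction needs the finer pixels. It's worth running a quick 3D classification or variability analysis first, filtered to about 8 Å, because mixed tRNA or factor occupancy is best separated before you model continuous motion.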